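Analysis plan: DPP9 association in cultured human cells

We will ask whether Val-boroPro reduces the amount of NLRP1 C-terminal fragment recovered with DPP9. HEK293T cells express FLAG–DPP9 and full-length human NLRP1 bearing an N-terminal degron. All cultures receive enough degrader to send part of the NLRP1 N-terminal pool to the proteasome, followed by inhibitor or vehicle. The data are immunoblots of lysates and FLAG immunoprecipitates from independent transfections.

A standard co-immunoprecipitation analysis is appropriate. A shortage of free UPA arises when the ternary complex is built from isolated FIIND, whose halves stay together after cleavage. Such preparations need separately expressed UPA. Here, degradation of the full-length protein's N-terminal portion liberates the UPA-containing fragment, while the undegraded pool supplies complete FIIND. No additional construct is needed.

1. We will quantify bands within the linear detection range and subtract background, using cells without FLAG–DPP9 to assess nonspecific recovery.
2. We will divide the recovered C-terminal fragment signal by recovered DPP9 and report input levels alongside it.
3. We will calculate the inhibitor-to-vehicle ratio within each transfection, then report the geometric mean and its confidence interval.

The result will describe association, without assigning stoichiometry. Some signal may remain with inhibitor, because complete FIIND can still bind DPP9.

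Findings on this system are not uniform across laboratories, so the analyst should confirm against untreated lysate that the degrader lowers the N-terminal portion while the C-terminal fragment persists.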